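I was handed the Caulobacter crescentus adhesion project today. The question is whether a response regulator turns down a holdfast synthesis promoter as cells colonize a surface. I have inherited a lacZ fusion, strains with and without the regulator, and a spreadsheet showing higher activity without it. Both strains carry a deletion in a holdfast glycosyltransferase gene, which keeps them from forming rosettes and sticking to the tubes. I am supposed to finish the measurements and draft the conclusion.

The obvious plan is to add replicates and write it up. But that would only sharpen my estimate for cells that cannot make holdfast. Disabling synthesis might change the promoter's dependence on the regulator, leaving me with an effect that adhesive cells hardly show. The evidence for that possibility is sparse and comes from another organism, so I need to check directly.

I'll move the fusion into holdfast-producing cells with and without the regulator. My conclusion will rest on those two. I'll grow them beside the inherited pair under our attachment conditions, recover attached and swimming cells together, homogenize, and compare duplicate samples. If rosettes persist, all four get fully lysed and normalized to protein.

For each pair I want the fold change and the absolute gap, followed by a two-way ANOVA on logged activities to test the interaction. Agreement would let me keep using the convenient strains. If only the inherited pair responds, I'll remake it, and even a repeatable response will be described as conditional on the holdfast defect.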